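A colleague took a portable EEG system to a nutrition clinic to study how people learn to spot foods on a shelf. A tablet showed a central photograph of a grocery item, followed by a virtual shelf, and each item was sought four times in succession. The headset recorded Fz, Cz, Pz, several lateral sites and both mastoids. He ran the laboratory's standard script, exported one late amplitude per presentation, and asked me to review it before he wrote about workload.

Most people would begin as his script does, by picking the largest late positive peak at Pz and treating higher values as greater workload. Whatever the headset, that is risky with photographic cues. They can elicit a negative slow wave farther forward, which repetition reduces. Pz may barely register it, and any rise would masquerade as an increasing late positive component.

I recommended returning to the waveforms, referenced to averaged mastoids with a 200 ms pre-cue baseline. He should merge presentations and compare sites over 475–700 ms, accepting that his sparse montage gives only a coarse map. If a prolonged negativity dominates Fz and Cz, he should replace peaks with signed Cz means and interpret upward movement as a weakening wave. The N2 (200–250 ms) and N400 (350–450 ms) belong in separate columns. All four presentations can then enter a Greenhouse–Geisser-corrected ANOVA.

This account has had little independent testing, so any workload statement should also agree with his participants' speed and accuracy.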